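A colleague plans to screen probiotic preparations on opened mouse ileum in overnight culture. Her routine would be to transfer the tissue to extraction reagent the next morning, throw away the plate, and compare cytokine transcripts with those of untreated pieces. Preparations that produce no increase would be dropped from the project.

She risks discarding a response. Explants can shed villi, and after overnight poly-γ-glutamic acid, IFN-β mRNA rises there while the remaining tissue looks unresponsive. Probiotics may behave similarly.

She should match pieces by mouse and Peyer's patch status, try pelleting medium and cold rinses (500 × g, 5 minutes, 4 °C), and check recovery microscopically. Then she should assay pellet and tissue separately, at about 4 hours and overnight. Where tissue shows the response equally well, tissue alone will do at that time. Otherwise, she should screen both fractions.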